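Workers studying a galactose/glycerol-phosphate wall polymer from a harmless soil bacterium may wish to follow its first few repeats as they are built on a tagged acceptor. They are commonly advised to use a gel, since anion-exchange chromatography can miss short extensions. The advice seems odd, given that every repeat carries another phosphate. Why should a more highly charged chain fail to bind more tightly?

Two shifts oppose each other. With the Cps7D-built repeat on CarboPac PA100, using NaCl at pH 8, galactose moves short tagged acceptors earlier and glycerol-phosphate moves them later, so several repeats barely change retention. Why galactose weakens retention is unsettled. For another organism's repeat, treat an unmoved peak as inconclusive.

PAGE separates by size and charge regardless of the column interaction. Run a 25% gel with the reaction, unreacted acceptor and a no-acceptor control, since polymer made from scratch also stains. Apply Alcian blue/silver, and score acceptor-dependent products as extension.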